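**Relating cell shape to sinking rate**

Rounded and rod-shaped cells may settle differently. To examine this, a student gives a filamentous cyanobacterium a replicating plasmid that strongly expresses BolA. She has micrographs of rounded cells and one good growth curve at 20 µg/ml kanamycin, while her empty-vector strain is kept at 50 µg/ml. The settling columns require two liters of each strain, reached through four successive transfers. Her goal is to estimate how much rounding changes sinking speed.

The estimate requires intact cells, so first establish a dose that lasts through scale-up. Expect roughly a tenth of the control's, probably because stronger selection raises plasmid dosage until BolA becomes lethal. A single growth curve can suggest a dose about fourfold too high, leaving the columns full of disintegrating filaments. Start near 3 µg/ml and, since thresholds vary, passage twofold dilutions from 50 to about 1.5 µg/ml several times. Reject any whose supernatant turns blue or pink from lysis. Grow both strains at a stable dose, confirm overexpression by immunoblot, and then measure settling.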